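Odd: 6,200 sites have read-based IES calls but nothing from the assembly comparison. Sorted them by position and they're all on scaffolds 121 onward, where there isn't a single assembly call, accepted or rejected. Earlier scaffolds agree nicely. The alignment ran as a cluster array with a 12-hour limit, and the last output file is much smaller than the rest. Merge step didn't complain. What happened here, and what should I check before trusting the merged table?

Most likely the last array task hit the 12-hour limit, and the merge accepted its partial output. Having no rejected calls either suggests that those scaffolds were never evaluated. Treat the 6,200 sites as untested by the assembly method for now.

Check that task's log and scheduler record first. On Slurm, run sacct -j JOBID --format=JobID,State,ExitCode,Elapsed,MaxRSS. TIMEOUT confirms it, while OUT_OF_MEMORY means the rerun needs more memory. If it says COMPLETED, still read stderr for a crash or a full disk, since a pipeline can hide a failed step. Then confirm that the task covered scaffolds 121 onward. If it really finished, check that the array range, chunk lists and reference include those scaffolds. If their alignments exist, look at the caller's inputs and scaffold names instead.

Move the partial file aside so the workflow cannot reuse it, and rerun the whole chunk in smaller pieces or with a longer limit. Include scaffold 120 if it was in that chunk, because the job may have died partway through it. Check the other tasks' exit states too, and run samtools quickcheck if the outputs are BAM files.

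After merging again, count alignments, assembly calls and read-based calls per scaffold. The break at 121 should disappear, with agreement approaching that on earlier scaffolds, although short scaffolds may do somewhat worse. Regenerate any confidence labels or totals derived from the old table. To prevent a repeat, use set -euo pipefail, have each task write a completion marker only on success, and make the merge require every marker.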